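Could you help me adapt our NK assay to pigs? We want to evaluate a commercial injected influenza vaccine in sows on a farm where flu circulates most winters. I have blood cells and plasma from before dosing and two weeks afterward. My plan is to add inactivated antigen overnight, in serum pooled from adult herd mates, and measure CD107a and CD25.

Your pool probably contains anti-influenza IgG. In humans, this supports both markers before vaccination, so neither moves much, and CD25 reflects IgG and type I interferon without detectable IL-2 dependence.

Deplete half your pool with protein G, confirming by ELISA. Compare control-subtracted IFN-γ across visits in both halves for cellular effects. Human analyses need cytomegalovirus stratification, which may not transfer to pigs.

For antibody effects, compare CD107a on each sow's baseline cells with her earlier and later plasma, keeping vaccine types separate. Intramuscular vaccination can raise it, but human findings conflict, so pilot both comparisons.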